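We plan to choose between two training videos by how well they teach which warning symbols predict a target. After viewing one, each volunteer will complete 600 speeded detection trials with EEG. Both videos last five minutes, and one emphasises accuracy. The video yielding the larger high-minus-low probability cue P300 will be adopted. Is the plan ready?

The outcome may require learners to exploit the lesson as well as absorb it. Whenever detection takes an additional step, successes lacking that step go uncounted. In microscopy, for example, a protein drawn to mitochondria can escape an overlap score by settling just beside them.

Here the additional step is probably advance preparation. A video that encourages caution could teach equally well, produce a smaller P300 difference, and be wrongly rejected.

The enhancement can track cue use on each trial, although laboratories differ on this, so add a check. Within participants, compare the cues at response times matched to 5, 10 and 15 ms, and compare the fastest and slowest thirds of high-probability trials. If only the speed comparison reproduces the effect, treat it as cue use, and choose the video by a forced-choice test of the associations.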